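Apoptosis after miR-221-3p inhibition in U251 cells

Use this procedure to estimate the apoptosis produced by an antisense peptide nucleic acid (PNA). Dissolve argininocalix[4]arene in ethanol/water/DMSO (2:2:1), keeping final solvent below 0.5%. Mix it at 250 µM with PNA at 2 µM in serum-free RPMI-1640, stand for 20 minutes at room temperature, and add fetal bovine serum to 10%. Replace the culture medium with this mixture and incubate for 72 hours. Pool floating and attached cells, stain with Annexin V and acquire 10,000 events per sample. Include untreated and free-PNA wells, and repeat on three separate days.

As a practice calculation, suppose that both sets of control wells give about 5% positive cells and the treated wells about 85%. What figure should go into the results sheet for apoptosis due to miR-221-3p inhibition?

Subtracting gives us 80 percentage points, but that assumes the carrier is harmless. Neither control contains it, and free PNA barely enters cells.

Let's follow the dose. The mixture replaces the medium, so adding serum only lowers the calixarene from 250 µM to about 225 µM, which stays on for 72 hours. This is a polycationic amphiphile, the sort of molecule that assists delivery at a few micromolar but is likely to disrupt membranes at roughly a hundred times that. Neutral PNA cannot mask its charge as DNA would, and 10% serum is unlikely to protect sufficiently. Carrier toxicity could readily explain the entire increase. Solvent below 0.5% is minor by comparison.

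We also rely on Annexin V finding phosphatidylserine on intact cells. Once membranes leak, it binds from inside, so without a viability dye we count necrotic cells as well.

We should enter no figure for apoptosis due to miR-221-3p inhibition. We can record “85% Annexin V positive versus 5% in controls, probably carrier toxicity.” Let's check whether 250 µM was meant to be 2.5 µM, titrate the carrier alone, and repeat at a tolerated dose with carrier-only and carrier plus scrambled PNA wells. With a viability dye added and inhibition confirmed, the excess over the scrambled control is our figure.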